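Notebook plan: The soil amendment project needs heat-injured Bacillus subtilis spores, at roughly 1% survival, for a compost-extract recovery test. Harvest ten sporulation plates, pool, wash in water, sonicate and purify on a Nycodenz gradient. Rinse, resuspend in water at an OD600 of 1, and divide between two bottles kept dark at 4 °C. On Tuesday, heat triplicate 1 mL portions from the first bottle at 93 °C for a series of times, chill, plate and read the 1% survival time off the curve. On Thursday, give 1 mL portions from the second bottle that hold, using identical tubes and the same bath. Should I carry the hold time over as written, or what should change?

A hold time transfers when both the spores and their heating history are equivalent on the two days. The largest source of variation in wet-heat resistance is usually the preparation, since sporulation conditions affect core water and mineral content. Here all ten plates are pooled and purified before division, so both bottles contain the same population.

Storage could separate them if spores germinated or changed resistance. However, clean Bacillus subtilis spores in water at 4 °C have no nutrients to trigger germination, and two days is short for appreciable ageing. Clumping could distort counts and put a tail on the curve, but sonication and gradient purification reduce aggregates and debris. Settling is reversed by ordinary mixing before sampling.

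A 1 mL portion takes time to reach 93 °C, so the nominal hold includes a warming period. With the same volume, tubes and bath, that period recurs on Thursday and is already contained in the calibration. A shoulder on the survival curve is likewise accounted for, because the time is read from the measured curve without extrapolation. For scale, with roughly log-linear killing, a 10% difference in effective exposure would move a two-log kill to between about 0.6% and 1.6% survival. That still meets a target of roughly 1%.

Finally, apparent survival depends on the recovery medium, because injured spores may form colonies under one condition and fail under another. Tuesday's plating defines the 1% baseline, and any shift caused by compost extract is the effect the experiment is meant to measure.

Carry the hold time over as written. Thursday's portions are very likely to give survival close enough to 1% for the recovery test, and nothing needs to change.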